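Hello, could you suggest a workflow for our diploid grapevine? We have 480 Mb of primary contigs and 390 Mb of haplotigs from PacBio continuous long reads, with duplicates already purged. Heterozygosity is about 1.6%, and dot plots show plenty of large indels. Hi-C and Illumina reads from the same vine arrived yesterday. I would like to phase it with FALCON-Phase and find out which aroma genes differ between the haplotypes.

Most people would run the defaults and compare the two pseudohaplotypes. However, default placement cuts haplotigs down to their aligned portions, so aroma genes in unaligned ends could vanish. Before mincing, change the coordinate conversion script so that each placed haplotig starts at zero and ends at its total length. Let the alignment still determine its primary position. After phasing, check both phases jointly in Merqury against your input assembly, expecting few additional missing heterozygous k-mers. Call differences from unzip-style haplotigs aligned to the phased primaries, because pseudohaplotypes copy primary sequence wherever haplotigs are lacking.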